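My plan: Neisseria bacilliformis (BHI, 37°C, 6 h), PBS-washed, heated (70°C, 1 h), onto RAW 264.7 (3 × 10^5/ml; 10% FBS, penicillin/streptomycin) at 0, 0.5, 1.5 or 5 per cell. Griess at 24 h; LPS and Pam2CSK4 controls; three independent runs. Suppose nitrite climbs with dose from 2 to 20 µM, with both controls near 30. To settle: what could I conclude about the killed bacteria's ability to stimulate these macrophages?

Attributing the response to killed bacteria first requires that survivors do not multiply in the wells. The top dose is about 1.5 × 10^6 bacteria per ml, so a small surviving fraction would need many doublings to change the exposure appreciably. Neisseria form no spores, and an hour at 70°C is far beyond what is normally needed to kill such cells in a washed suspension. Any rare survivor would then face penicillin, streptomycin and the macrophages themselves. Outgrowth sufficient to produce this curve is therefore very unlikely. Plating an aliquot of the heated stock would document the kill, but there is no reason to expect growth.

A second possibility is that the nitrite comes from the bacterial preparation, through carried-over broth or bacterial nitrogen metabolism. That source would have to supply a substantial part of the 18 µM increase. Washing in PBS and dilution into the wells leave very little broth, and heat-inactivated cells at this density should neither make nor consume meaningful amounts of nitrite.

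The biological explanation, meanwhile, fits well. Lipooligosaccharide and the lipid portions of lipoproteins remain stimulatory after this heating, and RAW 264.7 cells can induce nitric oxide synthase in response without added interferon. The 2 µM baseline indicates little background activation, while the controls near 30 µM show that the cells respond to both TLR4 and TLR2 agonists and that 20 µM is within the system's range.

The supported conclusion is that heat-killed N. bacilliformis stimulates dose-dependent nitric oxide production in RAW 264.7 cells, so bacterial viability is not required. At five bacteria per cell, nitrite reaches about ten times baseline and roughly two-thirds of the control values at 24 hours. Identifying the responsible component or receptor, or comparing potency with live bacteria, would take separate experiments.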